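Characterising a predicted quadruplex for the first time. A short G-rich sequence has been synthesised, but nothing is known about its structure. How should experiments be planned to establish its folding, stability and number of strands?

I would start with CD and UV melting to find conditions in which it folds, then count the strands, and use NMR to see whether you have one structure or several.

Check purity and mass, and measure concentration by absorbance at 260 nm. Prepare about 5 µM oligo in 10 mM lithium cacodylate, pH 7.2, with 100 mM KCl, plus matching samples with NaCl and LiCl. Heat to 95°C for five minutes and cool slowly. Include a control with disrupted G-tracts.

Record CD from 220 to 320 nm. A maximum near 260 nm and minimum near 240 suggest a parallel fold, a maximum at 295 and minimum at 260 suggest antiparallel, and a 290 peak with a 270 shoulder suggests a hybrid or mixture. With only two quartets, hybrids look antiparallel. Subtracting the cold UV spectrum from the hot one should give a negative band near 295 nm.

For stability, follow absorbance at 295 nm from 15 to 95°C and back at 0.2 to 0.5°C per minute. Expect it to fall on melting, with a much higher Tm in potassium than lithium. If it won't melt, drop to 1 to 10 mM KCl. Only extract thermodynamic parameters if heating and cooling curves overlap.

Repeat over at least a tenfold concentration range. A constant Tm suggests a monomer, while a rising Tm or strong hysteresis suggests several strands. Stacked dimers can escape this test, so confirm by SEC-MALS or analytical ultracentrifugation. Native MS in 100 mM ammonium acetate uses less material, although ammonium can change the fold. A native gel is a cheap check for mixtures, but don't count strands from it, since loop topology can put a two-quartet monomer just behind the unfolded strand, among the multimers.

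Finally, run proton NMR on 0.1 to 0.2 mM oligo in potassium buffer with 10% D2O. Expect four imino peaks per quartet at 10.5 to 12.5 ppm, or fewer with symmetry. For DNA with GG tracts, eight peaks could mean a monomer or a symmetric dimer, so transfer it into D2O. A two-quartet monomer usually loses them all at once, while a dimer's buried quartets keep some overnight. Extra peaks or a hump indicate mixtures or aggregates, so try annealing more dilute or changing the flanking bases. Recheck this sample by CD, since concentration can change the structure.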